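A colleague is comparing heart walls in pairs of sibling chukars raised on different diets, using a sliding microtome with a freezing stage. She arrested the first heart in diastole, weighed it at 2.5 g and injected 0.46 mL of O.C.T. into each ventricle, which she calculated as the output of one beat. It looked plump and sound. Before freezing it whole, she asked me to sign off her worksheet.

She should withdraw half from each ventricle now. One stroke volume sounds cautious, but it can tear the right free wall during freezing, probably because the medium swells as the tissue stiffens. A sound appearance beforehand does not rule that out. The appropriate fill is half of 0.175 × M^1.05 mL for a heart of M grams, or 0.23 mL here, which should still define the chambers. That fraction is provisional, so she should check frozen spares for splits on her own stage before applying it to both diets.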